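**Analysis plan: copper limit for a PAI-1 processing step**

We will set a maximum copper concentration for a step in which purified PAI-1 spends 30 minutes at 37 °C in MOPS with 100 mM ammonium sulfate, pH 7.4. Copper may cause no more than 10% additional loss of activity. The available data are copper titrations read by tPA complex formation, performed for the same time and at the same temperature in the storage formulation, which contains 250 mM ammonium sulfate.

The existing titrations will not set the limit, because their extra salt suppresses copper inactivation and would make it too lenient. Expect half-inactivation near 150 µM in the process buffer, but beyond 1000 µM in storage buffer. These rough estimates cannot supply a conversion factor. We will keep stock cold in high salt, transfer it to 100 mM immediately before exposure, and repeat the titration under process conditions. After dividing by incubated copper-free controls, we will interpolate the concentration leaving 90% activity, confirm it directly and set the limit below it.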